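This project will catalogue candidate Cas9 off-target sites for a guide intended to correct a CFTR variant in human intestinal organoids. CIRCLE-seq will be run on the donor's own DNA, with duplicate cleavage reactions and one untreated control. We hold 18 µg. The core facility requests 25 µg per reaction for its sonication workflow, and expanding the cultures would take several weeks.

Preparation. We will substitute enzymatic fragmentation before considering expansion. The facility's request reflects about 1% recovery, whereas enzyme-fragmented DNA can yield severalfold more circles. Support for that improvement is sparse, so feasibility will rest on our own pilot.

Digestion will be calibrated to 300 bp on surplus organoid DNA purified identically, without EDTA in the final buffer. A 4 µg donor aliquot will then be digested and carried through to purified circles.

Decision rule. Recovery, R, will be the final circle mass divided by 4 µg. Total DNA required will be 0.75 µg divided by R. Pilot circles will count toward the experiment, and cultures will be expanded only if the requirement exceeds 18 µg.

Site assessment. The CFTR target should rank at or near the top, with a site consensus matching the guide and PAM. Unusual reads will be reviewed because enzymatic fragmentation occasionally joins nearby sequences from opposite strands. Candidates will undergo amplicon sequencing against unedited organoids, allowing for background near 0.1%. Higher yield will not be interpreted as greater sensitivity.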